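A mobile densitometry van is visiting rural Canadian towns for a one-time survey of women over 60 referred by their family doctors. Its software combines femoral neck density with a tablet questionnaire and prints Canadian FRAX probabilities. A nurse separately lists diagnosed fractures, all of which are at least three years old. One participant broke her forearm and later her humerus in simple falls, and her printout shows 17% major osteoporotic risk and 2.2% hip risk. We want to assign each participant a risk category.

Follow her history through the software. Two fractures become a single "yes", which carries the same weight as one. Bone density recovers only part of the lost information, so the printout runs low after repeated fractures, as it does after a clinical vertebral fracture.

Within a history group, actual risk equals predicted risk times the ratio of observed to predicted incidence. That ratio is therefore the correction. After two or more fractures, use 1.3 for major osteoporotic risk and 1.7 for hip risk. After one clinical vertebral fracture, use 1.3 and 1.0. Otherwise, including after a lone hip fracture, use 1.0 for both. Never stack the factors.

Take the count from the nurse's list, keeping clinically diagnosed low-trauma fractures outside the skull, neck, hands, ankles and feet. This participant has two, giving 17% × 1.3 = 22.1% and 2.2% × 1.7 = 3.7%. She now exceeds the usual 20% and 3% thresholds.

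These factors are approximate and only internally validated, so tabulate the categories both with and without them.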